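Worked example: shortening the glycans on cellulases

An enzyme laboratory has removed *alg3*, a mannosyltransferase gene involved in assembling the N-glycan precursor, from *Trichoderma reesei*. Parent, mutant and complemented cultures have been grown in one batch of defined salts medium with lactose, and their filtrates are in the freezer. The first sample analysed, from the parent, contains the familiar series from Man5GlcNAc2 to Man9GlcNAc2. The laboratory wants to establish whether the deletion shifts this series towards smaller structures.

A deletion can remove only what the parent was making. Before interpreting any such comparison, therefore, ask whether the product appears under the chosen conditions. Sometimes it does not. Wild-type *Aspergillus fumigatus* makes detectable Och1-dependent glycans in Sabouraud broth, yet looks like its deletion mutant in minimal medium. Such a case needs parallel media, together with constitutive expression to separate an unused pathway from an inactive enzyme.

The present question concerns core glycans, and the parent sample already contains them. They derive from the precursor that the cell routinely assembles for N-glycosylation. The defined medium is suitable, and the frozen filtrates can be analysed in the ordinary way.

1. Concentrate the total secreted protein from each filtrate and remove residual lactose and other small sugars. Carry a portion of uninoculated medium through as a blank.
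2. Denature equal amounts of protein and release the N-glycans with PNGase F.
3. Purify and fluorescently label the glycans, handling all samples together, including a fresh portion of the parent.
4. Separate them alongside Man5GlcNAc2 to Man9GlcNAc2 standards. Record the region below Man5 as well, since a shortened precursor may be trimmed further.
5. Overlay the traces, disregarding peaks shared with the blank. Look for loss of the larger cores and accumulation of smaller ones in the mutant.
6. Attribute a change to *alg3* if complementation reverses it, and check that it recurs in independent cultures.
7. Confirm the assignments by mass spectrometry and mannosidase digestion, because migration alone establishes neither composition nor linkage.

There is no reason to regrow these strains in a rich broth or to construct an overexpressing strain. Those measures help to reveal a product that is missing from the parent, whereas this parent has already supplied the baseline against which a shift can be seen.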